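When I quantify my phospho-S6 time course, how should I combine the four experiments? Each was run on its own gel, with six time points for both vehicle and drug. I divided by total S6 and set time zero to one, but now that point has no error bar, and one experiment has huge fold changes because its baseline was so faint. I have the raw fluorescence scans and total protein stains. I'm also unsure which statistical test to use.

Stop dividing by time zero, which spreads the noise of that faint band into every other point. Instead, analyze log2(phospho-S6/total S6), with experiment as a blocking factor to absorb differences between gels.

Requantify the raw scans with consistent local background subtraction, checking for saturation. Use the protein stains to confirm even transfer and stable total S6. Keep the faint experiment unless it failed technically, though a baseline indistinguishable from background can't support a fold change.

For the figure, subtract each gel's mean log value, across all twelve lanes, from every lane on that gel. This preserves the drug effect and gives time zero an error bar. Show all four experiments as points with the mean and SD. If you prefer a linear axis, divide each unlogged ratio by its gel's mean.

Test the uncentered log ratios by two-way repeated-measures ANOVA, matching both time and treatment by experiment, with the Geisser-Greenhouse correction. Use a mixed model if lanes are missing. The interaction tells you whether the drug changes the shape of the response, and Šidák-corrected comparisons tell you when the arms differ. If both share one time-zero sample, leave it out of this test.

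If you only need to know whether overall phosphorylation changes, a paired t test on log area under the curve is simpler.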